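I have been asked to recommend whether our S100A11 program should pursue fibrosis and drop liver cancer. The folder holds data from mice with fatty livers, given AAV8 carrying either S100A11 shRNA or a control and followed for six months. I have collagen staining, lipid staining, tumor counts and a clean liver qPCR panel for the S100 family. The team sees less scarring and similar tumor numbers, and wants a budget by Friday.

I can't allocate money yet. Prolonged S100A11 knockdown can lower S100A10 protein, unnoticed by qPCR or brief culture tests. Losing S100A10 reduces fibrosis but promotes tumors in fatty liver, so we could be overselling one indication and wrongly abandoning the other.

Evidence is thin and mixed across labs, so I'll check our own treated and control livers by blotting both proteins with paralog-specific antibodies. If S100A10 is down, I'll budget for an S100A10-only knockdown group, which also tests its disputed direction on steatosis in our model. Meanwhile, cancer stays open.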